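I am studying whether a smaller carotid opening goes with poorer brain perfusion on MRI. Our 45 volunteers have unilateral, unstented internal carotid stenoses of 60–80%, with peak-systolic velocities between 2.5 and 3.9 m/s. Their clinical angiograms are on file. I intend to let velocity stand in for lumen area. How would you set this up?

I would estimate area first, because velocity also carries information about length. Although viscous resistance suggests otherwise, lesions beyond roughly 7 mm run faster the longer they are at a given area. Extended plaques would therefore seem too tight.

Take each narrowing's total length in millimetres from its longest diastolic projection. Multiply by 0.31 and divide by (peak velocity − 2.02). Use that approximate area, in mm², as your perfusion predictor.

Not every centre finds this relationship. Test it by plotting velocity against length divided by densitometric area wherever that is available.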